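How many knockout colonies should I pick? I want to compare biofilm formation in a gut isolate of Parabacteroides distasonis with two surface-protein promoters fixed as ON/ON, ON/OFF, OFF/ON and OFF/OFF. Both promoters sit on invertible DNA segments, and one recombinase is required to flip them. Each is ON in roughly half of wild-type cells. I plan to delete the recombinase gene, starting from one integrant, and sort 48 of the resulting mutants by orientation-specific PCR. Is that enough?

Build the deletion in several independent lineages and type a few mutants from each. Deletion freezes whichever orientations a cell holds, so 48 relatives could all be alike. In Bacteroides fragilis YCH46, deleting the recombinase BF2766 can return a single combination even though one promoter is nearly balanced, while restoring the gene on a plasmid and then losing the plasmid yields all four. Whether Parabacteroides behaves similarly is unsettled, and your lineages will show whether you need that detour.

If all four appear, keep them. If lineages are uniform but differ from each other, screen more lineages for common combinations. If all match or a rare one is missing, try this:

1. Return the gene to one confirmed mutant on a replicating, nonintegrating plasmid.
2. Grow under selection until PCR shows both orientations of both promoters.
3. Passage several independent cultures without antibiotic, plate them, and type about 30 antibiotic-sensitive clones.
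4. Restreak, and confirm that plasmid and gene are gone and orientations survive passage.

Start by spreading your 48 picks across separately constructed lineages.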